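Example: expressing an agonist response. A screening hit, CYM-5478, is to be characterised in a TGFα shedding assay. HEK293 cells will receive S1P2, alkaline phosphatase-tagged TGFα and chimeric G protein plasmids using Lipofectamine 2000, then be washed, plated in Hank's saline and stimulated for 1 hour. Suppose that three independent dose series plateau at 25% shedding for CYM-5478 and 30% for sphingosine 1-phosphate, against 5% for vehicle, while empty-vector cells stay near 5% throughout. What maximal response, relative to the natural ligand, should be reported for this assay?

Subtracting vehicle from both plateaus gives (25 − 5)/(30 − 5), or 80% of the sphingosine 1-phosphate response. The flat empty-vector results show that this shedding depends on S1P2.

Overexpression can create receptor reserve, making a weak agonist look stronger than it would at natural receptor levels. That would matter for a claim about intrinsic efficacy or native tissue. Here, however, the requested quantity is the response in this assay, and both ligands were measured in the same transfected system, so the comparison holds. Report that CYM-5478 reaches a maximal response of 80% relative to sphingosine 1-phosphate in the TGFα shedding assay in S1P2-transfected HEK293 cells.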